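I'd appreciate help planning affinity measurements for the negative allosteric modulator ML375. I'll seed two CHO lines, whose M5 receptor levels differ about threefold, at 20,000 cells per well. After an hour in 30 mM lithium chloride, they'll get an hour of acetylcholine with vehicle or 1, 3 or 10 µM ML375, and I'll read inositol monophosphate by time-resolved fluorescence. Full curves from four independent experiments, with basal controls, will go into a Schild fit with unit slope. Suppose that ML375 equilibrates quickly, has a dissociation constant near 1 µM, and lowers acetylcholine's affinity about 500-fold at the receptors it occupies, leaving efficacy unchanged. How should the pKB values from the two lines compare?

The point to weigh is that a unit-slope Schild fit assumes competitive antagonism, whereas an allosteric modulator's effect has a ceiling. Whether that matters depends on how close your concentrations come to it.

For a modulator that changes only affinity, the dose ratio is (1 + B/KB)/(1 + αB/KB), where B is the ML375 concentration and α is about 0.002. With KB near 1 µM, your three concentrations give dose ratios of about 2.00, 3.98 and 10.8, compared with 2, 4 and 11 for a competitive antagonist. The largest departure is about 2%, or roughly 0.01 log unit, well below normal experimental scatter. The 500-fold ceiling is far away, so the unit-slope fit is a sound approximation.

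The threefold difference in receptor level will probably make acetylcholine more potent in the higher-expressing line and may raise its maximal response. However, each dose ratio compares equal responses within one line. Since efficacy is unchanged, equal responses require equal acetylcholine occupancy, and receptor number and coupling efficiency cancel out. Rapid equilibration also means that the one-hour accumulation will reflect those equilibrium shifts.

You should see parallel rightward shifts of roughly 2-, 4- and 11-fold in both lines, with each retaining its own maximum. The two pKB values should agree within experimental error, at about 6.0.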